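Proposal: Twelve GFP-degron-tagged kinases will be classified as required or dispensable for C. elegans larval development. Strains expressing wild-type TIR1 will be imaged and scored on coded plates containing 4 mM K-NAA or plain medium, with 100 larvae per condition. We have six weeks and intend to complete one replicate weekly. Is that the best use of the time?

Review: Scorer bias would be most reviewers' first thought, but the plates are coded.

All six replicates, however, repeat the same means of perturbation. Repetition reduces chance error while preserving anything that this particular treatment consistently misses. A kinase whose importance doesn't show on K-NAA could thus be misclassified six times, with growing confidence.

For reasons not yet understood, IAA and K-NAA can differ by as much as arrest versus none for one target. Your images won't reveal which is stronger, and how often they disagree is unknown.

Spend three weeks on the screen and reserve three for retesting every negative or weak result. In those retests, run 4 mM IAA against matched ethanol, alongside 4 mM K-NAA against plain medium, including the TIR1-only parent throughout. Analyse the auxins separately. With healthy controls, reproducible arrest on either means "required". Replace "dispensable" with "no requirement detected", and assign it only after normal development and verified depletion on both.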